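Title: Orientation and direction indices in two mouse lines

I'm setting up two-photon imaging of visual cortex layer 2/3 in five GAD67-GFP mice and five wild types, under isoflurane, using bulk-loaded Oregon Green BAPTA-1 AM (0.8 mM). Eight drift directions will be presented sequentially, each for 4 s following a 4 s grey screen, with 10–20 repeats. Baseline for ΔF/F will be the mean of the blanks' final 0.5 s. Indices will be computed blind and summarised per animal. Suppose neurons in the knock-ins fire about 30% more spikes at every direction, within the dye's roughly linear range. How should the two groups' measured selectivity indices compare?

The two groups should have essentially the same orientation and direction indices, although ΔF/F responses will be about 30% larger in the knock-ins, given comparable resting fluorescence.

These indices are ratios, so a common multiplier cancels. For example, a cell with preferred and orthogonal responses of 10% and 2% has an orientation index of (10 − 2)/(10 + 2) = 0.67. Scaling both gives 13% and 2.6%, and the index is still 0.67. The same applies to preferred versus opposite directions and to vector-based measures.

With sequential presentation, it is reasonable to ask whether one response lingers into the baseline for the next. Somatic Oregon Green BAPTA-1 signals decay with a time constant of roughly a second, and your baseline window opens 3.5 s after the stimulus ends. That leaves roughly 3% of the previous response, or about 0.3% ΔF/F after a 10% signal, and it keeps decaying during the next stimulus. Moreover, in the linear range the residue scales by the same 1.3 as everything else, so its small effect on the indices is shared by both groups. To separate them, the knock-ins would need substantially slower decay or prolonged firing, and a simple 30% gain implies neither.

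Your per-animal summaries should therefore show greater response amplitude in the knock-ins, with selectivity overlapping that of the wild types within ordinary variation between mice.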